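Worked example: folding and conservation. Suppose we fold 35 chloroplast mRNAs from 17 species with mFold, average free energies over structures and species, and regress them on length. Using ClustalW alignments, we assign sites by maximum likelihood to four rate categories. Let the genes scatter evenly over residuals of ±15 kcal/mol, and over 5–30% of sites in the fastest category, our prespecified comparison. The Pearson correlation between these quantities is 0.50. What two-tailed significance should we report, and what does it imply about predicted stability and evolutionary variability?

I'll trace what each number represents. Folding gives free energies, with more negative values meaning greater predicted stability. Averaging over structures and species leaves one value per gene, so my sample size is 35, and the 17 related species are not being counted as independent observations. Regression removes the linear contribution of length. Taking residuals as observed minus fitted, a positive one means an mRNA is less stable than expected for its length. On the other side, the alignments become site rates and then the percentage of sites in the fastest category, so a higher value means more rapidly evolving sites.

Could a few unusual genes manufacture the correlation? They would have to lie far enough out to supply much of the covariance. An even spread over ±15 kcal/mol has a standard deviation of roughly 9, and one over 5–30% has a standard deviation of roughly 7 percentage points. The most extreme genes are therefore only about 1.7 standard deviations from either mean. There are no isolated, high-leverage points, so I can set this worry aside.

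What survives the length correction? Base composition does, and GC content could influence both folding energy and substitution patterns, as could constraints on the encoded protein. That limits a causal claim about selection on RNA structure, but it doesn't invalidate the association being tested.

The statistic is t = 0.50 × √(33/0.75), or about 3.32, on 33 degrees of freedom. Since the fastest category was prespecified, I need no correction for the other three.

I would report r = 0.50, n = 35, two-tailed p ≈ 0.002. Genes whose mRNAs are predicted to be less stable for their length tend to have more fast-evolving sites, and the more stable ones tend to be more conserved by this measure. The relationship accounts for about 25% of the variance.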